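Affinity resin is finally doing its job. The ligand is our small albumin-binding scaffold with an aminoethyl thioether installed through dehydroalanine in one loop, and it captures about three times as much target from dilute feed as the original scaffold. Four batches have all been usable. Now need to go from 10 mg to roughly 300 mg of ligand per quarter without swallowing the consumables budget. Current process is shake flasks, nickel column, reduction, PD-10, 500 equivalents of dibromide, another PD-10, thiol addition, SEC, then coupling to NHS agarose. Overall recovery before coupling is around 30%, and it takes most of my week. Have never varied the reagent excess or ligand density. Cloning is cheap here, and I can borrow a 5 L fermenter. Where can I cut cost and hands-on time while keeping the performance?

Plan on keeping the chemistry and making it cheaper. Encoding lysine is tempting, but it can lose the gain despite the similar side chain. Addition to dehydroalanine gives a D/L mixture, and your improvement might depend on the D form or a subtle change in the loop.

1. Test ligand density at about 2, 5 and 10 mg/mL on 0.2 mL resin portions. Crowded ligand is often wasted, so you may need well under 300 mg. Judge by breakthrough at your normal residence time, since low density can hurt capture from dilute feed.

2. Test 10, 25, 50 and 100 equivalents of dibromide against your 500, at 2 to 5 mg/mL protein, and take the lowest that converts fully by mass. Then try adding excess cysteamine directly, skipping the second desalt, and replace the PD-10s with a reusable desalting column.

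3. Try dropping SEC. A well washed nickel column, with dialysis or desalting after the chemistry, is often enough. Remove cysteamine, imidazole and Tris thoroughly, as all interfere with coupling.

4. Make one batch per quarter and freeze aliquots. At 50% recovery you would need about 600 mg expressed, against 1 g now. Borrow the fermenter if your flask yield makes that more than about 10 L.

Since cloning is cheap, make the lysine mutant as a side experiment, with arginine alongside. Couple them, the original scaffold and your current ligand at equal density, then compare capture from real dilute feed, elution and survival over several cleaning cycles. Switch only if one matches your current ligand.

In the same comparison, try alkylating your existing cysteine with 2-bromoethylamine. This gives the same side chain in one step, but purely L, so it too could lose the gain. Start with reduced protein and 50 mM reagent at pH 8.5, overnight at room temperature, and check for a single 43 Da gain.

Keep some current resin as the benchmark for each change and each scaled batch, since mass won't reveal a changed epimer ratio.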